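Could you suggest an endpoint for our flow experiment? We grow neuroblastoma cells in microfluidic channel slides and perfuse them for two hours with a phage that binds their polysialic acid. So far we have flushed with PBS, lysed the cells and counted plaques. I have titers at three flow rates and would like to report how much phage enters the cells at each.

Those titers include surface phage. Acid can leave it attached while harming cells, and proteases only partly inactivate it, so displace it with soluble receptor.

Fill each channel with medium containing 1 mg/mL polysialic acid for five minutes at 37 °C, three times, using fresh solution. Flush five times with PBS, then harvest, wash and lyse the cells. Treat a twin channel identically without lysis and subtract its titer. Trust the difference only when the unlysed count is a small fraction of the lysed count. Otherwise, add competitor or rounds.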